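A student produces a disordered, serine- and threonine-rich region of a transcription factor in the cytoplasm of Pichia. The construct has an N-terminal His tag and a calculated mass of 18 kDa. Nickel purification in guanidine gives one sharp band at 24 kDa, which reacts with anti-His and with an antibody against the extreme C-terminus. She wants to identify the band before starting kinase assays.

Question 1. When can a nickel-purified band that runs high turn out to be a much shorter fragment?

Answer. This is a risk when yeast secretes a disordered protein rich in serine and threonine. Proteases cut the exposed chain, and O-mannose added in the secretory pathway can slow the pieces enough to outweigh their lost length. Such pieces may copurify without a tag, probably through native histidine clusters.

Question 2. Does that explanation fit her sample?

Answer. It does not, because her protein is made in the cytoplasm and never meets the secretory glycosylation machinery. The modest upward shift is ordinary for disordered proteins, whose composition often makes them bind less SDS. Her routine blots also show that both the tag and the far end are present.

Question 3. What should she report and do next?

Answer. She should identify the band as the full-length product, with a calculated mass of 18 kDa and an apparent mass of 24 kDa. She can remove the guanidine, calculate molarity from the sequence mass and begin her assays.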